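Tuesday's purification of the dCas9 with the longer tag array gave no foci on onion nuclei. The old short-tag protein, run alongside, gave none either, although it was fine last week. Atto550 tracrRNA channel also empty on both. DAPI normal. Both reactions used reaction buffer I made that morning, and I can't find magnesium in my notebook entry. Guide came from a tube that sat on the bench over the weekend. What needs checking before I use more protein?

The buffer and guide need checking first. The old protein failed too, so this run says nothing against the new prep, and the empty Atto550 channel points to a failure before antibody detection.

My first suspect is the buffer, since leaving out magnesium can weaken target binding, and I may have missed something else too. I'll remake it with 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM MgCl2, 5% glycerol, 1% BSA, 0.1% Tween 20 and fresh 1 mM DTT. The guide is a close second, because clean RNA often survives a weekend but a trace of RNase would finish it. I'll anneal frozen crRNA and tracrRNA for five minutes at 95 °C, cool slowly and freeze single-use aliquots.

Using only the old protein, I'll run three slides: both reagents fresh, fresh guide in the suspect buffer, and bench guide in fresh buffer. If the first works, the other two identify the culprit. If protein is tight, the first alone will do.

If all three are blank, I'll check the Atto550 settings on a known positive slide, then try freshly prepared nuclei and an unthawed protein aliquot. Once the control gives foci, I can compare the long-tag prep at equal molarity.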